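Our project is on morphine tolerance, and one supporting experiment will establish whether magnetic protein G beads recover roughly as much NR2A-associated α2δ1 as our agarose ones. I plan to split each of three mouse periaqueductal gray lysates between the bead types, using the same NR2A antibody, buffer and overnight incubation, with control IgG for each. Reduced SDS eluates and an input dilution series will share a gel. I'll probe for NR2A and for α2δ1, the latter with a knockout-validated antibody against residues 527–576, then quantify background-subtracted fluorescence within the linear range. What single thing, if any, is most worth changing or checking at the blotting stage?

The eluate will contain NR2A, any associated α2δ1, the precipitating antibody and perhaps some protein G. Reduction breaks the disulfide link between α2 and δ, so it matters which piece your antibody sees. Residues 527–576 lie in α2, which should run at roughly 140–150 kDa. Losing the small δ piece therefore costs you no signal, and reduced inputs will show the same species.

The precipitating antibody could be picked up by your secondary, and the two bead types may release different amounts of it. Once reduced, though, its chains run near 50 and 25 kDa, far below either target, and shed protein G also runs well below them. Incompletely reduced IgG could approach the α2 band, but it should also appear in the matching control IgG lanes, as would α2δ1 sticking nonspecifically to either matrix. Knockout validation addresses cross-reactivity with other tissue proteins.

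NR2A runs at around 170–180 kDa, which an ordinary gel suited to large proteins can resolve from α2. Both may transfer incompletely, but you are comparing each protein with itself on one membrane, so that loss should largely cancel. The input dilution series will show whether the bands are quantifiable, and the NR2A signal will help distinguish poorer receptor capture from poorer retention of its partner. Splitting each lysate keeps variation between preparations out of the bead comparison, and three pairs are reasonable for a rough answer.

None of these risks looks likely to distort the comparison unnoticed, so I would run the blot as planned.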